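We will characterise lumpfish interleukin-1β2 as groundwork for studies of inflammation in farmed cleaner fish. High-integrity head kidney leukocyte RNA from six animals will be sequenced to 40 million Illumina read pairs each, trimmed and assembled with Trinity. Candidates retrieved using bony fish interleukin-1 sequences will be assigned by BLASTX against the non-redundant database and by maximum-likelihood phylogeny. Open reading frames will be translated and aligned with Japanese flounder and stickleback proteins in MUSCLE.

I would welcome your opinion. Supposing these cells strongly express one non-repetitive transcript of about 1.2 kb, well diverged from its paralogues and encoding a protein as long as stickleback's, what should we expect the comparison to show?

The comparison depends on whether the assembled contig contains the whole coding sequence, since an incomplete contig could make the lumpfish protein look artificially short. Such truncation usually comes from low coverage, degraded RNA, repeats or confusion between similar genes. Here the RNA is intact, and the transcript is short, abundant and non-repetitive. As a rough illustration, if it contributed only one in 100,000 read pairs, each animal would supply 400 pairs, giving over sixtyfold coverage with 100-base reads. Strong expression should exceed that comfortably. Coverage will thin at the extreme ends, but any loss should fall mainly in untranslated sequence.

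A second possibility is a chimeric or misassigned sequence, because teleosts carry several interleukin-1 family members with inconsistent database names. Trinity would need shared stretches of identical sequence, about 25 bases or longer, to join paralogues, which is unlikely for a well-diverged transcript. The best BLASTX hit might simply be labelled interleukin-1β or interleukin-1β-like, but the planned phylogeny should resolve its placement. Allelic differences among six fish or occasional retained introns may produce additional contigs without obscuring the dominant spliced form.

The expected result is therefore a complete open reading frame, with start and stop codons, encoding a protein about as long as stickleback's and grouping with the corresponding teleost interleukin-1β2 sequences. It should align along essentially its full length with the stickleback and flounder orthologues, showing substitutions and small insertions or deletions but no large missing terminal segment. Conservation should be strongest in the C-terminal β-trefoil domain, including the interleukin-1 family signature region, and weaker in the N-terminal pro-region. Identity will probably be higher to stickleback, the closer relative of lumpfish. The workflow is adequate as planned.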